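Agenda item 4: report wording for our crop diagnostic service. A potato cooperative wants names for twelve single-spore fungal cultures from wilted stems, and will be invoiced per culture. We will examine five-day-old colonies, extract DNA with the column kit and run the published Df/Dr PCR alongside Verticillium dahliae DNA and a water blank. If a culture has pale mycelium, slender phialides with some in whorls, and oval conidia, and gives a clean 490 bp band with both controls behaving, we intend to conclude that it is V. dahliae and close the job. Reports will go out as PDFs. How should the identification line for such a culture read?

The strength of the identification depends on how many plausible fungi each observation excludes. Wilted potato stems can yield V. dahliae, other Verticillium species, and relatives such as Gibellulopsis nigrescens and Plectosphaerella cucumerina. At five days, several can show pale mycelium, slender phialides, occasional whorls and oval conidia. The more distinctive microsclerotia often need one to three weeks. Their absence now does not exclude V. dahliae, but it leaves nearly all the species discrimination to the PCR.

The positive control shows that the reaction works, and the blank argues against reagent contamination. Single-spore isolation makes mixtures unlikely, and a clean band makes inhibition irrelevant. None of these tests whether a related fungus also amplifies.

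Template quantity makes that gap important. Ten nanograms of DNA from a 35 Mb genome represents about 250,000 genomes, and a ribosomal target is repeated dozens of times in each. With around ten million starting copies, even inefficient priming on a mismatched relative can produce a visible band, because subsequent copies carry perfect primer sites. Ribosomal spacer lengths are similar among close relatives, so the product could also be about 490 bp. Cross-reaction is unproven for these cultures, but the fungi most liable to it are the same ones that the morphology fails to exclude.

Sequencing ITS from the existing extracts would separate those relatives within days, at modest cost for twelve cultures. Some V. longisporum share the V. dahliae ITS, but that species mainly affects brassicas and has conspicuously long conidia, making it a minor concern here.

The line should read: "Presumptive Verticillium dahliae (Verticillium-like morphology, Df/Dr PCR positive); species not confirmed." Keep the job open until ITS sequencing of the existing extract supports a final name. V. dahliae is plausible, but the risk of a cross-reacting relative prevents an unqualified identification.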